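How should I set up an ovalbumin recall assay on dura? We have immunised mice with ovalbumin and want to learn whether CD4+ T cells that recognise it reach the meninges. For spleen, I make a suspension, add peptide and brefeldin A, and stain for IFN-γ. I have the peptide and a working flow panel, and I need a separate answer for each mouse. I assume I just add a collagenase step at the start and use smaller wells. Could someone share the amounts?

Put the collagenase step after the peptide incubation, and give the peptide to the whole dura. Viability is said to be considerably better that way than when dural cells are stimulated after dissociation. Digestion may leave them too stressed for hours of activation, although that explanation is untested.

Survival matters especially for rare responders. The counting standard error for a fraction p of n cells is √(p(1−p)/n). A 2% response is therefore uncertain by 1.4 percentage points with 100 cells, and by 0.7 with 400.

1. Perfuse the mouse so that responders in the blood are cleared. Lift the dura from the skullcap in ice-cold PBS without cutting it up.
2. Cover it with RPMI plus 10% serum, 10 mM HEPES, about 1 µg/mL peptide and brefeldin A at the supplier's recommended concentration. Leave it for 4 hours at 37°C in 5% CO₂.
3. Move it into 1 mL RPMI plus 2% serum, 10 mM HEPES, 2.5 mg/mL collagenase D and 125 µg/mL DNase I for 30 minutes at 37°C.
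4. Break it up by vortexing and firm pipetting, strain at 70 µm, wash twice with cold PBS and transfer to a V-bottom plate.
5. Label dead cells and surface markers, then fix, permeabilize and stain for IFN-γ.

Include duras without peptide and duras from mice never primed with ovalbumin. I would also add brefeldin A to the digest, since its effect washes out, and pellet the incubation medium to return any stray cells to the sample. Neither precaution has been tested.

The survival claim comes from one lab and has no figures attached, so your original order may still work. Try both on a few matched duras and compare viability, cytokine signal over background and absolute live CD4+ counts. Counts reveal losses that the dye misses when cells disintegrate. Leave your spleen assay as it is, and mention the different handling when you compare organs.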